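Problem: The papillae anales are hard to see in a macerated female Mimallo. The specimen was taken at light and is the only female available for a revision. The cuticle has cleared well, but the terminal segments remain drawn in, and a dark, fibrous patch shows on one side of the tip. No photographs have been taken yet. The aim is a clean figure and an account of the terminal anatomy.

Possible cause: The patch may be a pouch filled with setae shed by a male. The tempting fix of extending and washing the tip can remove most of them, even if you never touch the patch.

Action: Stop cleaning and photograph the tip as it lies. Keep it submerged, remove only scales that block the view, and take dorsal and ventral stacks fit for publication. Write down which side of the animal is filled. Only then coax the segments out while watching through the microscope, and transfer escaping material to vials labeled by side. Retake the same views before cleaning or staining. Keep the vials with the preparation in glycerol.

Checks: Compare the material with her own setae and with loose ones from a male's valve bases, handled with separate tools. Look for sockets, which would suggest growth in place. Examine both pouch walls, since unequal filling can mimic asymmetry.

Limits: This precaution rests on very little evidence. Judge any loss from your two sets of images, and publish both if they differ.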